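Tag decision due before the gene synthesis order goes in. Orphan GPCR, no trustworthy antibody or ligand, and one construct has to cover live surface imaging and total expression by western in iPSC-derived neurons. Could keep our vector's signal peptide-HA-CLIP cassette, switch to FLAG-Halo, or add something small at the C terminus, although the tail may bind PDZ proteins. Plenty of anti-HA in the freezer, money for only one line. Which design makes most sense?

I'd use signal peptide-HA-Halo, leaving the C terminus untouched for PDZ binding. Halo's faster labeling and bright impermeant dyes help at low neuronal expression. HA-CLIP is reasonable if it already images well in your neurons.

For total expression, blot with anti-Halo (anti-SNAP/CLIP for CLIP) and sum the mature and immature bands. Anti-HA can miss mature, glycosylated receptor with a signal peptide-HA-CLIP cassette. HA-Halo may be unaffected, but use your freezer stock only if both antibodies give matching patterns on identical lysates.

1. Replace any native signal peptide and put a short flexible linker after Halo. Check for predicted N-terminal cleavage, as in adhesion GPCRs, which could separate tag from receptor.
2. Use CAG at a safe-harbor locus, since CMV often silences during differentiation.
3. Before making the line, compare surface delivery transiently against an HA-only version. Start Halo labeling at 200 nM impermeant ligand for 15 minutes.

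If Halo impairs trafficking, use HA alone and image with fluorescent anti-HA Fab, provided it stains intact cells in that pilot.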